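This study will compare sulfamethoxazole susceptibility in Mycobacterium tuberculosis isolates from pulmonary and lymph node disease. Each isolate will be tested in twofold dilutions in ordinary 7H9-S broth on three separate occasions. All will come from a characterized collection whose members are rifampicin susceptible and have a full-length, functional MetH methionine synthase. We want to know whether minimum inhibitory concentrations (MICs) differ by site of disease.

MICs from the ordinary broth will be the primary outcome. Medium lacking vitamin B12 can conceal sulfamethoxazole susceptibility in M. tuberculosis with defective MetH, so defective or uncharacterized isolates would need additional testing with B12 and with B12 plus methionine. That sensitization depends on the defect, and every isolate in this collection has a working enzyme.

We will take each isolate's median log2 MIC and report the difference between disease groups with a confidence interval. Testing will proceed in unsupplemented 7H9-S.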